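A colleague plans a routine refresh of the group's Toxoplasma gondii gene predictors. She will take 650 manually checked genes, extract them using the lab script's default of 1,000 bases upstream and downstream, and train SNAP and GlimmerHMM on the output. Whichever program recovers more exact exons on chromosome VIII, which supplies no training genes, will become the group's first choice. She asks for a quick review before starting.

The reserved chromosome and exact exon matching are sound, but the script's default tilts the contest against SNAP. For a T. gondii training set of this size, SNAP finds fewer real exons with 1,000-base flanks than with 250-base flanks, and a smaller share of its predictions are correct. Each loss can reach about ten percentage points, comparable to what quadrupling the training set buys. GlimmerHMM's exon accuracy is almost indifferent to the same change. Her ranking would therefore mix the merits of the programs with a setting that hurts only one of them.

Fairness here means using the same genes and the same test, with each program given the flanks that suit it. Adding a whole-gene score would not protect her, since that score stays nearly flat while SNAP's exons deteriorate. She should also keep her expectations modest, because SNAP gets over half of the exons wrong even with short flanks.

The plan should go ahead with one amendment: keep the default for GlimmerHMM, and rerun the extraction at 250 bases per side for SNAP.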